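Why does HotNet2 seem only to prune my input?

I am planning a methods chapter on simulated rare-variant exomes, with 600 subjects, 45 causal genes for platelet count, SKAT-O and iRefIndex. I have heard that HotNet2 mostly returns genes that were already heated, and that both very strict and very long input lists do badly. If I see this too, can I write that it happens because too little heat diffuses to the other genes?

Most people would first heat only genes with a false discovery rate (FDR) under 0.05, then try the top 50 or 100. You can describe the consequences plainly for simulations like yours. The former reduces sensitivity or fails the 20-gene software minimum, and the latter drives precision below half. You can also say that HotNet2 behaves like a filter on its input.

Your "because" goes too far, however. Weak diffusion is the probable explanation, but setting unlisted genes to zero could produce the same pattern by itself. Suitable wording would be: "HotNet2 acts mainly as a filter, probably because too little heat reaches cold genes to rescue them, although this could also result from zeroing their scores. Causal genes often rank well without being significant, and connectivity probably distinguishes them from null genes."

The practical choice doesn't depend on settling the mechanism. For your chapter, use −log p as the heat for genes with FDR under 0.5, take the best 20 whenever fewer qualify, and give the others none.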